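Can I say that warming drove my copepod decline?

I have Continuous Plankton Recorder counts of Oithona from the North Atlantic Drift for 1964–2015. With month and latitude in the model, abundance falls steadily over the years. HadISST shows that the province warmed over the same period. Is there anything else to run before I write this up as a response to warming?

Yes, find out whether your tow locations warmed. In that province, expect their temperature trend to be flat or negative, even with your covariates. Sampling bias can outweigh the whole regional rise, possibly because routes move across east–west gradients that latitude cannot capture.

Take HadISST for your sampled cells and months, binned and weighted like your counts. Then take it for every cell and month in the province. Run temperature ~ factor(month) + centered latitude + year on each, and put the two year coefficients and their intervals side by side. Similar seasonal curves are no substitute for this comparison.

If the coefficients differ, refit separately on each tow's cell-and-month climatology and on its anomaly. The former exposes sampling change, and the latter estimates local warming. Also inspect longitude over time and try only regularly towed cells.

Should the gap persist, report a decline at the sampled locations and leave its cause open. My expectation rests on just one survey, and shelf provinces can track well, so let your own fits decide.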